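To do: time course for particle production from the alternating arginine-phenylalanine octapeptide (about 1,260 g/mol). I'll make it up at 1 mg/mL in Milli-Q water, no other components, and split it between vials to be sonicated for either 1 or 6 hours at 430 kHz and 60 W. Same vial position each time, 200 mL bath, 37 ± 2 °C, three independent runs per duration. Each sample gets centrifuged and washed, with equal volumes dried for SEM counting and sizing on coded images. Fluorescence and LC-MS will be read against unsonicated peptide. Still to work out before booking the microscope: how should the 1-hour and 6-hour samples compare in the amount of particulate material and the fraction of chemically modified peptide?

I have about 0.8 mM peptide, or 3.2 mM phenylalanine residues. Cavitation at 430 kHz generates hydroxyl radicals efficiently, and an amphiphilic peptide should gather at the bubble surfaces where they emerge. I therefore expect ring hydroxylation and coupling into oligomers that can assemble into particles, without any added reagent.

Could the reaction finish within an hour, making the samples look alike? Assuming roughly 1 to 5 µM of radicals per minute, I get 0.06 to 0.3 mM in one hour and 0.4 to 1.8 mM in six. Delivery would need to be several times faster to exhaust the peptide early, so a plateau by one hour seems unlikely.

Could prolonged sonication destroy the particles instead? Some fragmentation will occur, but shear is fairly mild at this frequency, and the remaining soluble peptide should intercept most radicals. I doubt destruction would overtake formation.

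I expect the 6-hour samples to contain more particulate material and a larger modified fraction, with less parent peptide, more +16 Da and coupled products, and stronger new fluorescence. The increase need not be sixfold, and the 1-hour pellet may be sparse. I would judge amount from count and size together, and measure parent loss before centrifuging, since washed pellets will be enriched in modified peptide.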